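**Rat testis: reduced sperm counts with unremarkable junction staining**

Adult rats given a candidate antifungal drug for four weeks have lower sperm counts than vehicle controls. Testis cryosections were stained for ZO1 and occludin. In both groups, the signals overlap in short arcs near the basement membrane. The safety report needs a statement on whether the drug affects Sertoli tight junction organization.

Examine whole-mount seminiferous tubules from the surface before writing that statement. The junctions form a mesh parallel to the tubule wall, and sectioning reduces both intact and fragmented meshes to basal arcs. Your images establish only that the proteins remain basal.

Tease tubules from fresh, decapsulated testes and treat with 1 mg/ml collagenase for 5 minutes at room temperature. Wash, then fix for 5 hours at 4°C in 1% paraformaldehyde in PBS with 2 mM CaCl₂. Permeabilize, block and stain for ZO1. Collect confocal stacks through the near junctional layer and make maximum-intensity projections, leaving out the far wall because its signal can fill gaps.

Look for connected cell outlines versus scattered fragments in several regions per rat, since junctions change with stage. These conditions come from mice, so confirm that vehicle tubules processed alongside show a connected network. Sensitivity to mild injury is unknown, and germ cell loss may alter the pattern. Any claim about sealing needs a separate tracer test.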